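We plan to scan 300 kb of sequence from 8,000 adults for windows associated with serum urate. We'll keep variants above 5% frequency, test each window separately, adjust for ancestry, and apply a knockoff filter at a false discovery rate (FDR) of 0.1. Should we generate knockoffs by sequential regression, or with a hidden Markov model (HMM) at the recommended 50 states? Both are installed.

Your candidates are correlated, yet each is scored alone against an artificial control. A score like that includes signal borrowed from neighbours, so the contest is fair only if the control borrows as much. When it borrows less, irrelevant candidates win too often.

Here the lenders are causal variants, and the borrowers are null windows linked to them. Knockoffs that weaken those links would lose too often, the filter would undercount errors, and you would follow up urate windows that contain nothing causal.

That is probably why HMM knockoffs, even with 50 states, can exceed the target FDR with marginal p-values like yours. It happens for common variants as well as rare ones, so your frequency cutoff is no protection. Choose sequential regression, which holds the target under the same conditions, though the evidence is from simulation.

Cluster tightly linked variants. Regress each dosage in turn on nearby correlated variants outside its cluster and their existing knockoffs, then add permuted residuals to the fitted values. Make five sets jointly. Finally, validate generator and score together by running hundreds of traits, simulated on your genotypes with known causal variants, through the whole pipeline. The fraction of selected windows lacking a causal variant, with empty selections counted as zero, should average 0.1 or less.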